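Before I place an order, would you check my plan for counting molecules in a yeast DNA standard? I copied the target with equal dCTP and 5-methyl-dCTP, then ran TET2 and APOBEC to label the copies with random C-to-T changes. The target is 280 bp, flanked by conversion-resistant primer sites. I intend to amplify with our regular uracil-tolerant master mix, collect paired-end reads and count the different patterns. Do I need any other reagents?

Your regular master mix should do. The case that calls for an extra reagent is TET2/APOBEC-converted DNA of around 10 kb. Those templates can yield almost no full-length product with standard dNTPs, and adding 5-methyl-dCTP to the PCR can rescue them. Yours is 280 bp. Converted DNA of that size routinely amplifies with ordinary nucleotides, and no need for the supplement has been shown for short libraries.

Go ahead with the manufacturer's cycling conditions and an annealing temperature suited to your primers. Keep the uracil-tolerant enzyme, because the deaminated strands contain uracil whatever their length. Include a water blank, use only as many cycles as library preparation requires, and verify a single band of the expected size.

Once the reads are back, merge the pairs and see whether roughly half the cytosines have changed. Group matching patterns, allowing for occasional PCR and sequencing errors so that one molecule is not counted several times. The number of well-supported groups estimates how many marked copies you recovered. Subsample the reads to make sure that this count has levelled off.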